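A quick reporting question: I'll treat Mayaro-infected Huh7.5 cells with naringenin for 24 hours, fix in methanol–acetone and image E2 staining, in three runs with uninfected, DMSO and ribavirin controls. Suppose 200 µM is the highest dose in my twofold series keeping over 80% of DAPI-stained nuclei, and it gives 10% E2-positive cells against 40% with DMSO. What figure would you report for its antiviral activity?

The comparison is between E2-positive fractions in treated and DMSO wells, so it matters what else differs between those wells. Solvent effects cancel if the DMSO concentration matches that at 200 µM naringenin. Fixation and washing should remove most of the compound, making optical interference unlikely, and the uninfected wells set the staining threshold.

Host damage would not cancel, because dying cells can remain attached and retain a countable nucleus. To explain a fall from 40% to 10%, however, roughly three quarters of otherwise infectable cells would have to stop supporting the virus while the nuclear count stayed above 80%. Over 24 hours in a dividing line, injury that widespread would usually lower the count through arrest and detachment, or leave obviously condensed nuclei in the images. Milder metabolic effects could contribute, especially with the next dose failing the cutoff, but hidden cell death is unlikely to be the main explanation.

Cell loss also affects the denominator. Scoring a percentage corrects for fewer cells unless infected cells are lost selectively. Even if the whole permitted 20% loss consisted of infected cells, the original fraction would be about 28%, still below the control, and nothing here suggests such an extreme bias. Viral killing in the DMSO wells would tend to understate inhibition. It could also flatter the treated nuclear counts, so the 80% criterion is best judged against uninfected cells.

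The figure to report is 75% inhibition, calculated as 100 × (1 − 10/40), normalised within each run and shown alongside ribavirin. Suitable wording is that naringenin reduced the proportion of E2-positive Huh7.5 cells by 75% relative to DMSO at 24 hours and 200 µM, the highest tested dose retaining over 80% of nuclei. An EC50 would come from fitting the full series, and a claim about infectious yield would require titration.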